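How far can I trust a marker away from home? I've been reading that the surface profile used to sort glial progenitors from spinal cord yields mainly neurons in embryonic rat dorsal forebrain. The sorter reports excellent purity, because the neurons match the profile too.

Then there's CC1, an antibody for the cells that wrap nerve fibres. Shortly after spinal injury it can stain nearby neurons, with no hint of this in healthy controls. Both identifiers admit extra cells once the setting changes.

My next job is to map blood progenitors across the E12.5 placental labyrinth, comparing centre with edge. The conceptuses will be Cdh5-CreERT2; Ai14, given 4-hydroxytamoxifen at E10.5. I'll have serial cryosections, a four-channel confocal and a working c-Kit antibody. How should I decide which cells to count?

Red plus c-Kit would be my borrowed profile, and sinusoidal trophoblast giant cells would be my neurons. They're strongly c-Kit-positive and would inflate the map.

This pulse labels them and MCT1-positive syncytiotrophoblast I, probably because trophoblast expresses Cdh5, while skipping MCT4-positive layer II. So red borders maternal blood as well as fetal vessels, and it catches only about 70% of progenitors anyway.

I'll require c-Kit, nuclear RUNX and a position inside a fetal vessel, established by Endomucin and both MCT stains on neighbouring sections. Only afterwards will I record whether each cell is red.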